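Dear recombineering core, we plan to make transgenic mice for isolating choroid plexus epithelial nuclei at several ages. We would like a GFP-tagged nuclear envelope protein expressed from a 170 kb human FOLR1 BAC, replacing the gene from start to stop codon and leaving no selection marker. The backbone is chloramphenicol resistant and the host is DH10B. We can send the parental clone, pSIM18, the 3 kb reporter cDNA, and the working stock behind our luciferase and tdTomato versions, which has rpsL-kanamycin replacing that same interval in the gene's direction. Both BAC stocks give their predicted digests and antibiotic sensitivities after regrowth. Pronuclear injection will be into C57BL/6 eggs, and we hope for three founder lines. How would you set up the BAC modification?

The working stock already has rpsL-kanamycin in exactly the interval to be replaced, and DH10B carries the streptomycin-resistant chromosomal allele that counterselection needs. One exchange should therefore finish the job, whereas the parental clone would need two.

What competes with that exchange? For a 3 kb fragment, I would expect perhaps one recombinant per ten thousand to hundred thousand surviving cells. Spontaneous loss of rpsL function could occur at a similar frequency, through mutation or deletion between human repeats. A hundred million survivors should thus give a thousand or more recombinants among a comparable or larger background. Even at one correct colony in twenty, screening 96 would probably find several. Longer homology arms should improve those odds cheaply.

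Could the stock have deteriorated? Its digest and antibiotic sensitivities are right after regrowth, which argues against a major rearrangement or a dead cassette. It has also produced two reporters. Cassette orientation is irrelevant once the whole thing is removed, and pSIM18 uses hygromycin, so the markers do not clash. I see no reason to rebuild.

Timing matters more. New recombinants still contain streptomycin-sensitive ribosomes, and may carry an unmodified BAC copy. Four hours of recovery allows several divisions to dilute the former and segregate the latter. The upstream promoters and untranslated exons remain intact, although expression at each age will still have to be established in the mice.

I would put pSIM18 into the working stock, grow at 30°C, induce at 42°C for fifteen minutes, and electroporate a gel-purified reporter fragment with roughly 300 bp arms flanking the coding interval. After four hours without kanamycin, I would select on chloramphenicol and streptomycin, then cure pSIM18 from positives at 37°C. My two checks would be junction PCR followed by sequencing across the insert, and a digest of the final injection preparation against the parent. I am quite confident this will deliver the markerless BAC in one round.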